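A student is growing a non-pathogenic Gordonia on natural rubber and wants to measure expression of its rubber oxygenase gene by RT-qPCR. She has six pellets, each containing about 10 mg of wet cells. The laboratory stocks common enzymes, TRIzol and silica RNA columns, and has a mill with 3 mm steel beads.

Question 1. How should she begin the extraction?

Digest each drained pellet in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, without detergent. This large dose reliably opens Gordonia despite its mycolic acid envelope, whereas brief, dilute treatments can fail.

Question 2. How should she recover the RNA?

She should add the silica kit's lysis buffer and complete the column procedure, which nearly always gives intact RNA. Following lysozyme with TRIzol generally fails.

Question 3. Would the mill save time?

It is unlikely to. Steel beads usually leave RNA unrecovered or degraded, the damage probably coming from shearing.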